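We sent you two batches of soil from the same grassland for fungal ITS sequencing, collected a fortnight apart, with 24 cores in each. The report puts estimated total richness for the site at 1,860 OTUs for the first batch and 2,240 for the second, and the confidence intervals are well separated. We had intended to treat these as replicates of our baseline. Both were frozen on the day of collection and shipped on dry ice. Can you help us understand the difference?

The gap is more likely to come from sequencing and estimation than from a real 20% rise in richness, so the batches may well still serve as replicates. These estimators depend heavily on the rarest OTUs, and their intervals leave out variation between extractions, runs and dates. Separated intervals therefore don't establish a change in the field.

Your sample handling sounds fine, and we would check these causes in order:

- Read depth may differ. Deeper sequencing finds more rare OTUs and more errors, and both raise the estimate. If the gap closes when all cores are subsampled to the same depth, that explains it.
- Processing may differ. Run quality, PCR conditions or separate clustering can change the number of spurious OTUs. An excess consisting mostly of single-read OTUs, or of OTUs also found in blanks, would point this way. The fix is to process both sets of raw reads together with identical quality, chimera and contaminant filters.
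- The samples may really differ. Soil fungi are patchy, and rain or grazing can shift what is detected within a fortnight. This is more plausible if the extra OTUs are well supported and remain after the first two checks.

The quickest start is to compare reads per core and singleton counts between batches. We would then reprocess jointly, equalise depth and compare accumulation curves across cores. For a total, we would use Chao2, which works from occurrence across cores, and treat it as a minimum. Chao1 is unreliable here because singletons include errors, and removing them also invalidates it.

If a gap remains, the deciding test is to re-extract six to eight cores from each date, provided soil remains, and sequence them together with a blank and a mock community. If it persists, keep both dates as a measure of your baseline's natural variation.

Please send us both batch references, and tell us whether core positions, coring depth or weather differed.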